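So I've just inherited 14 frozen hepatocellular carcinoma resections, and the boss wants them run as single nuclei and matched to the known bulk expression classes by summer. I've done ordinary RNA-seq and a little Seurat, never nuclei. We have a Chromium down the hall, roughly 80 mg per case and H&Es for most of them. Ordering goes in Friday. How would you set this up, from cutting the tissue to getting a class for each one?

Have a pathologist mark viable tumor, filling in the missing H&Es. Cut 20 to 30 mg on dry ice, saving an adjacent piece for bulk RNA-seq as your benchmark and fallback.

For Friday, order 3' reagents for sixteen reactions, chips, indexes, 10x nuclei isolation kits, RNase inhibitor, strainers and a fluorescent counting dye. Practice on spare liver, then pilot two cases. Keep everything cold, adding an iodixanol cleanup for fatty samples. Target 5,000 nuclei each at 25,000 to 30,000 reads per nucleus.

Run Cell Ranger with introns included, CellBender for liver's heavy ambient RNA, then Seurat QC and doublet removal. Identify malignant nuclei by markers and inferCNV, and sum only their counts per case, since normal cells can pull a tumor into the wrong class. Log-normalize, standardize genes across cases and assign Hoshida S1 to S3 by nearest template prediction, leaving FDR above 0.05 unclassified. Malignant-only profiles don't always match better, and S1 partly reflects stroma, so repeat with all nuclei and check which agrees better with your bulk.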